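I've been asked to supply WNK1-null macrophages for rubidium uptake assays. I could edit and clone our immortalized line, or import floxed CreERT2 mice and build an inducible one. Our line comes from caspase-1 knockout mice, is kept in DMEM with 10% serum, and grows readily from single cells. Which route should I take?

Poor recovery after sorting is the obvious worry, but this line clones readily. What gives me pause is the weeks of division between making a possibly harmful mutation and examining it, which favour any cell that escapes the harm. Heat-sensitive yeast mutants can regain their unstable protein, possibly because growth selects compensating mutations.

Such filtering needs a penalty to act on. In immortalized macrophages with a complete NLRP3 inflammasome, Wnk1 nulls appear to be selected against, probably because ion loss sets off pyroptosis, leaving wild types and heterozygotes. But NLRP3 drives that death through caspase-1, which our cells lack. Lines missing caspase-1, ASC or NLRP3 give about one null per five clones.

Cre would be worth the trouble if I needed the inflammasome, and rubidium uptake doesn't. I'll edit our line with exon 1 guides, sort, and screen 30–40 clones by the usual sequencing and immunoblot, keeping control clones from the same parent.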